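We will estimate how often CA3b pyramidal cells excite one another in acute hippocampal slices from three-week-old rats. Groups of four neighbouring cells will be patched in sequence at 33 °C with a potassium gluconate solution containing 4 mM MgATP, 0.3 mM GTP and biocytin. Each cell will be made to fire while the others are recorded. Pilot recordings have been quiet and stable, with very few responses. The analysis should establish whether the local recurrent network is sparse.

Before attributing scarce responses to sparse wiring or severed axons, we will test whether patching masks connections. Approaching pipettes may spill ATP and GTP, so clean recordings can detect 1% or less where 4–5% are connected. Because the evidence is limited and the mechanism unproven, we will interleave standard and ATP/GTP-free solutions in separate, matched slices, testing roughly 500 directions per condition and monitoring rundown. We will calculate connections divided by tested directions for each solution, then their ratio, with intervals clustered by animal. A clearly higher nucleotide-free rate will indicate masking.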